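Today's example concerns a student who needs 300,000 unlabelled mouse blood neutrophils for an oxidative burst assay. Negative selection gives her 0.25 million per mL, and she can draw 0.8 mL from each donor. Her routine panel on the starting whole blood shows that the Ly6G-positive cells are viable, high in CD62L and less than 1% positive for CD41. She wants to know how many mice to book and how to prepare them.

Before we do the arithmetic, recall when a yield like this hides an avoidable loss. Neutrophils in mouse blood frequently have platelets attached, and such cells are recovered poorly, probably because the kit pulls them out with the unwanted cells. Where those aggregates are common, it is worth trying an antibody that clears the donor's platelets ahead of the bleed.

Now look at her panel. CD41 marks platelets, and almost none of her neutrophils carry it. Notice also that she measured this before selection. A clean result afterwards would tell us little, since the aggregates might already have been thrown away. Her starting blood has hardly any to lose, so depletion would add an injection and a bleeding risk with nothing to rescue.

She should therefore use untreated donors and her usual kit. Each mouse supplies 0.25 million cells per mL times 0.8 mL, or 200,000 cells. Dividing 300,000 by 200,000 gives 1.5, which we round up. She books two mice, bleeds them into anticoagulant, and checks purity and viability as always.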